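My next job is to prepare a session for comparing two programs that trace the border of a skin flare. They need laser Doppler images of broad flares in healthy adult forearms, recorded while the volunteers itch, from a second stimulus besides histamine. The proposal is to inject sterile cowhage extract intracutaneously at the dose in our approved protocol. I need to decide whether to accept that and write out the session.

The route is what I should think about with cowhage. Spicules dilate vessels over only about 1 cm², while injected extract flares over about ten times that area, in all likelihood through recruitment of mechano-insensitive C-fibres. That spoils an experiment meant to produce itch without flare, where I would inject β-alanine or BAM8-22 instead.

These programs, however, need a broad flare to trace. Injected extract supplies both the flare and the itch. Switching to spicules, β-alanine or BAM8-22 would remove the feature I am supposed to record, so the proposal is sound.

I will run the session as follows.

1. During consent, I will explain that the extract may hurt as well as itch, since injection is painful more often than spicules are.

2. I will mark well-separated volar forearm sites for extract, vehicle and histamine. Vehicle will show what the needle and fluid do, and histamine will confirm that the scanner picks up flare.

3. I will record a baseline at each site. A 4.5 × 4.8 cm field at 30 cm is a reasonable first setting, and I will enlarge it if a flare reaches the edge, because the programs need the whole border.

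4. I will inject the approved dose, allow 10 minutes between sites, and scan at 1.5 and 3.5 minutes.

5. I will gather itch and pain scores on separate 0–10 scales every 10 seconds for 6 minutes.

6. I will confirm that each retained trial has both reported itch and raised perfusion clearly beyond a local patch of about 1 cm². Anything just over that size may still be a local response.

7. I will give both programs identical images and compare their outlines.

Nothing about the stimulus needs altering. I will accept the proposal and book the session with injected cowhage extract.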